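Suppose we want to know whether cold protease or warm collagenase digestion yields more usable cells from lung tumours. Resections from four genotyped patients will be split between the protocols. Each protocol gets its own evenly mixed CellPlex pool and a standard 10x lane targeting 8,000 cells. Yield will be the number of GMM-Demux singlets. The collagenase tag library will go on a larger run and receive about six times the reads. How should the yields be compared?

Usable yield equals recovered barcodes minus doublet calls minus unassigned cells. True doublets form at encapsulation, at roughly 0.8% per 1,000 recovered cells, or 6.4% here. Two cells carry different tags with probability 1 − Σp², where p is each patient's share, so about 4.8% of barcodes should be detectable doublets. Real rates can exceed twice that, but depth appears nowhere in the calculation.

Called doublets do depend on depth. In this material, GMM-Demux and HTODemux discard progressively more true singlets beyond an optimum, as would follow if extra reads promoted background to a second positive tag. Collagenase could therefore lose merely by being sequenced harder.

To isolate that effect, vary depth alone. Run GMM-Demux and demux_tags on each pool's fixed barcodes at 1%, 10%, 50% and 100% of reads, watching for a doublet curve that rises while the other flattens. Use genotypes to verify that demux_tags catches doublets without stranding singlets unassigned. Substituting hashedDrops or hashSolo would be less safe.

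Top up a noisy pool only if assignments are still improving, and rank the protocols by validated demux_tags singlets at matched depth.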